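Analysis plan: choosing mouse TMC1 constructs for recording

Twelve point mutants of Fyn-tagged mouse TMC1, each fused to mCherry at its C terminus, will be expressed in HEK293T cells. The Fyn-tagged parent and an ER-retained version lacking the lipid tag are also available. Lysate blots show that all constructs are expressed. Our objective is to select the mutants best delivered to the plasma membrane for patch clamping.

Biotinylation will not determine selection, because it largely misses surface mouse TMC1, probably through inaccessible lysines. We will coexpress EGFP-CAAX and image blindly selected cells confocally under fixed acquisition and threshold rules. Each cell's Manders coefficient will be marker intensity where both channels exceed threshold, divided by all above-threshold marker intensity. Means across independent transfections will be compared with both controls. Differences within replicate variation will count as ties, and fine ranking remains unvalidated. Leaders must exceed the retained control in plasma membrane fractions, normalized to Na/K-ATPase and checked for ER contamination.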